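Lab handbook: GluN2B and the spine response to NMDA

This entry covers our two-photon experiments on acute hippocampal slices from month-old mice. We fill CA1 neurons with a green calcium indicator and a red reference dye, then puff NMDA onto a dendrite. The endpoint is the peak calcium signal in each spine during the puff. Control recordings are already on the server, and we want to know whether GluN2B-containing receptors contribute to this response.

Use Ro 25-6981 as usual. It can miss GluN2B involvement when the endpoint is spine shrinkage, which agonist binding can trigger without ion flow. The rapid calcium signal measured here depends on ion flow, which is what the drug reduces.

1. Voltage-clamp the cell and keep bath magnesium constant, because both voltage and magnesium affect current through the receptor.
2. Collect baseline responses to brief, well-spaced puffs. Check that the indicator is not saturated, since saturation would conceal inhibition.
3. Wash in 1 µM Ro 25-6981 and continue the puffs until responses settle, because block develops slowly and depends on receptor activation.
4. Run vehicle recordings of equal length, so that rundown is not credited to the drug.
5. Divide the rise in green fluorescence by red fluorescence to correct for spine size. Calculate inhibition as 1 − (treated response/baseline response), and compare groups by animal.
6. Read a reduction beyond vehicle as a GluN2B contribution. Do not assign the whole remainder to receptors lacking GluN2B, because mixed GluN2A/GluN2B receptors are only partly inhibited.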